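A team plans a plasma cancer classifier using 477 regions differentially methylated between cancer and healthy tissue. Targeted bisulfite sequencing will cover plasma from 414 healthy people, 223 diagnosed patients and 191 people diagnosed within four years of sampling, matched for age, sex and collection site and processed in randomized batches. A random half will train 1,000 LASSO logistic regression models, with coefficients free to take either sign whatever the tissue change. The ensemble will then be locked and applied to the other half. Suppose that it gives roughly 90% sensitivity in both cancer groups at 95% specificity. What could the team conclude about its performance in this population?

If I imagine this result later proving wrong, the cause would have to be something shared by the training and test halves, since a locked model tested on untouched samples already exposes ordinary overfitting.

One candidate is the freedom of the coefficients. A region that gains methylation in tumours might receive a negative weight in plasma, perhaps reflecting some unrelated difference between the groups. But plasma DNA comes mostly from blood cells, so its changes need not mirror a tissue comparison, and correlated predictors often take opposite signs as a model subtracts background. A reversed sign is therefore weak evidence of confounding. To produce this accuracy, a confounder would have to separate cases from controls almost perfectly, despite matching for age, sex and site and randomized processing. Refitting with only concordant regions would help interpret the signal, but the test estimate does not depend on it.

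The other candidate is something that follows diagnosis, such as treatment, biopsy or different blood handling. That could affect the diagnosed patients, but it cannot readily explain equal sensitivity in people sampled before anyone knew they had cancer. It would take a second large bias, such as their plasma being stored differently from the controls' plasma. The records can show that, and nothing described suggests it.

I would accept the result as a valid internal estimate: in this population, the classifier detects roughly 90% of cancers, including those diagnosed up to four years later, with about 5% false positives. With about 112 diagnosed patients, 95 later-diagnosed people and 207 controls in the test half, the 95% intervals are roughly six points either way for each sensitivity and three for specificity. That justifies prospective validation, although it does not establish that the signal is tumour-derived or that screening improves outcomes. At an illustrative 1% prevalence, about 15% of positives would be true.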